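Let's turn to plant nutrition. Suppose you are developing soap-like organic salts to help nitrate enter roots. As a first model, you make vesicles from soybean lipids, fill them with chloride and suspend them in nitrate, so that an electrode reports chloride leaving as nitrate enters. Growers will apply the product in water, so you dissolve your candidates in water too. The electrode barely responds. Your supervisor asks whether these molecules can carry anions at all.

You can't answer that yet. With molecules that associate with one another, the liquid you deliver them in can decide whether you see transport. Make 5 mM stocks in pure DMSO your starting point. Add them without predilution at 10 mol% of lipid, then raise the volume, running solvent blanks alongside. Will that rescue your candidates? Experience is mixed, and we don't know why. In pH-gradient experiments, water containing 5% ethanol can serve just as well. So test both aqueous preparations against DMSO on the same soybean vesicles, particularly as growers need water, and always state the stock's solvent and strength.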